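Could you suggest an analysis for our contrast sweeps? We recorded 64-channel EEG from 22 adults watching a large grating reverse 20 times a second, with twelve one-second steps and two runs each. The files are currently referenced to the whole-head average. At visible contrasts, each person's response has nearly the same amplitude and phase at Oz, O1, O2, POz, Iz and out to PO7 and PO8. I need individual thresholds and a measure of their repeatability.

These signals arise because visual cortex responds to each reversal, producing a 20 Hz voltage that reaches the scalp mixed with background activity. Any reference subtracts some of both. When the response peaks tightly at Oz, the whole-head average can be the poorer choice, because a small occipital reference cancels shared noise while sparing part of the peak.

Your response, however, is nearly uniform across Oz and all its neighbors. Their mean contains essentially the whole signal, so subtracting it would leave almost nothing there to measure. Keep your whole-head average and proceed as usual.

1. Repair bad channels and reject trials with large muscle or movement artifacts. Recompute the average reference afterward so that faulty channels no longer contaminate it.

2. Within each run, average the trial waveforms for each contrast. Activity that is not locked to the stimulus will partly cancel.

3. Fourier transform each one-second average and read the amplitude at 20 Hz, your reversal rate.

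4. Use 13 through 18 Hz and 22 through 27 Hz as noise bins. Subtract their mean from the response amplitude, then divide by their standard deviation to get z.

5. Find each participant's best electrode, meaning the one with the highest average z over the six strongest contrasts. With your maps, it may well be somewhere other than Oz.

6. Follow that electrode toward weaker contrasts. Report the last nonsignificant step that has at least three values above 2.33 among the four steps before it. If none qualifies, record a failed estimate.

7. Calculate ICC(3,1) between the two runs, bootstrap participants for its interval, and give the number of failures alongside it.

This will tell you how repeatable the EEG thresholds are within a visit. You would need behavioral measurements before describing them as the faintest contrasts your participants can see.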